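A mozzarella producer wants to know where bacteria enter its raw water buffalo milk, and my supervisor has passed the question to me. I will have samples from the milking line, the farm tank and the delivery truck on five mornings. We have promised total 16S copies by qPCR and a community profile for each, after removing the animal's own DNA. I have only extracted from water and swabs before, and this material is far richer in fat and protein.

My instinct is to collect the cells first and deal with the protein later, and that is the habit I need to drop. Centrifuging plain milk traps the cells in clotted casein. A short EDTA treatment of the clot sounds equivalent to treating the milk, but for cow's milk going through host depletion it means about three- to fourfold less 16S signal, approaching two cycles. The likely reason is casein interfering with proteinase K. Counting moles of chelator would never warn me of that.

Here is my bench order.

1. I mix 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE into 45 mL of unspun milk.
2. I centrifuge at 4 °C for 20 minutes at 13,000 × g, lift off the fat and resuspend in the last 1 mL. One minute at 16,000 × g gives a pellet to keep in 100 µL.
3. I incubate it at 55 °C for 30 minutes with 880 µL quarter-strength Ringer's and 20 µL proteinase K (20 mg/mL), then collect the pellet at 5,000 × g for five minutes.
4. I give it 10 U DNase I in 100 µL buffer containing magnesium for 20 minutes at 37 °C, stopping with 10 minutes at 85 °C.
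5. I open the bacteria with lysozyme plus mutanolysin and then proteinase K, allowing 30 minutes apiece, before bead-beating and column cleanup.
6. I amplify libraries for about 20 cycles and barcode for 10. If yield is poor I pool reactions, because 30 first-round cycles would reduce diversity.

I am extrapolating from modest evidence in cows, and EDTA's effect on the profile is untested. Buffalo milk has more casein and calcium, so I need to see that this dose actually prevents clotting. I will run early and late addition on replicate aliquots of one tank sample, judging by Ct against blanks and diluting templates to spot inhibition. After that, all three sampling points get identical handling, or I might blame the truck for something I did at the bench.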